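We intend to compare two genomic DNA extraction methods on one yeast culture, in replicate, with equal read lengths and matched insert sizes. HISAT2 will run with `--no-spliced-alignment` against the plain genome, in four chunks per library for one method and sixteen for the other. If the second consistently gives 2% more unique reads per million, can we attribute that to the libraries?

Longer reads or inserts would be the first suspect, but yours are matched.

Unequal chunking also catches the eye, since a program that teaches itself from its input can behave differently on smaller helpings. With RNA-seq, chunked HISAT2 labels some multimappers unique, probably because each process discovers fewer of the splice sites that reveal competing placements.

That explanation needs junctions to be discovered and reused. You are aligning DNA with spliced alignment switched off, so no process finds any, however many reads it receives. Four chunks and sixteen have the same information for placing each pair.

You can therefore read a consistent difference as a property of the libraries. Merge the chunks and compare your replicates as usual.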